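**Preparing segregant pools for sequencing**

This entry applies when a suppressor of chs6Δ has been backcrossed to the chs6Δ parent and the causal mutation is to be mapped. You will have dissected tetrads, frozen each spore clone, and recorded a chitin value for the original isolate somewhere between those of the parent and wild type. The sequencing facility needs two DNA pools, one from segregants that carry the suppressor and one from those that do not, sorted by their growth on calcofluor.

1. Sort segregants on synthetic complete agar with about 50 µg/mL calcofluor. YPD at that dose can put modest suppressors in the noncarrier pool. YPD at 100 µg/mL can put sensitive clones without extra chitin in the carrier pool. Either error weakens the mapping signal.
2. Buffer the cooled agar with one tenth final volume of sterile 0.7 M potassium phosphate, pH 7.0, before adding dye, which otherwise precipitates.
3. Pilot both parents, the weak positive chs6Δ apl6Δ and the nonspecific control chs6Δ apl1Δ, because support for these conditions is limited to one background. Take the lowest dose that distinguishes the weak positive from chs6Δ and spares the nonspecific control.
4. Spot tenfold dilutions with and without dye, so that slow growth is not mistaken for sensitivity. Read after two and three days at 30°C.
5. Assign carriers by repeatable, dye-dependent inhibition relative to chs6Δ, even if YPD shows none.
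6. Measure chitin in putative carriers and ambiguous clones before pooling, since sensitivity alone does not establish restoration.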